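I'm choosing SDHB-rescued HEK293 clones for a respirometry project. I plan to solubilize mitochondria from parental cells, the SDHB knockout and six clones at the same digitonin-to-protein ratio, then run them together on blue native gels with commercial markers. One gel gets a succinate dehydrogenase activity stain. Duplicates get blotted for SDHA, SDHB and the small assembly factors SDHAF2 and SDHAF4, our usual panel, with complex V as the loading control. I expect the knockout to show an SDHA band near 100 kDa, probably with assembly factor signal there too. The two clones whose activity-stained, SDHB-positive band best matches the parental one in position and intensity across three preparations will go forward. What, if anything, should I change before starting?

Your selection depends on recognizing assembled, working complex II, so consider what each lane should contain. Parental mitochondria should give an active band containing both SDHA and SDHB. Without SDHB, that band should disappear, while SDHA can persist in a smaller species with SDHAF2 or SDHAF4. Your expectation of signal near 100 kDa is therefore reasonable.

Could that smaller species be mistaken for rescue? SDHA carries the flavin and the succinate binding site, so a little dye reduction is conceivable. But you require SDHB signal at the parental position, which the intermediate cannot supply. Likewise, an assembly factor might have its epitope hidden or run off the gel when unbound, but neither outcome would change your ranking.

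Next consider migration. Soluble commercial markers size membrane complexes imperfectly, because detergent, lipid and dye affect mobility. That would matter if you were deducing composition from apparent mass. You are comparing neighboring lanes at the same digitonin ratio, so the error is shared. Complex V is also a reasonable loading control, since its assembly does not require SDHB.

The stain does have a chemical limit, in that it uses artificial electron acceptors and does not establish electron transfer to ubiquinone. However, you are restoring SDHB in cells whose membrane anchor genes were untouched, so a full-sized active complex will probably work, and the respirometry will address that directly. Three preparations also protect you from choosing a clone because of one lucky extraction.

That leaves intensity, which actually decides the winners. The colored product accumulates with time, and an overdeveloped gel or saturated blot could make partial rescue look complete.

I would run the plan as designed and advance the two clones by your stated rule. Just take care to read the stain and blots before their signals plateau, using the same timing across preparations. I am quite confident that this will identify the best rescued of your six clones.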